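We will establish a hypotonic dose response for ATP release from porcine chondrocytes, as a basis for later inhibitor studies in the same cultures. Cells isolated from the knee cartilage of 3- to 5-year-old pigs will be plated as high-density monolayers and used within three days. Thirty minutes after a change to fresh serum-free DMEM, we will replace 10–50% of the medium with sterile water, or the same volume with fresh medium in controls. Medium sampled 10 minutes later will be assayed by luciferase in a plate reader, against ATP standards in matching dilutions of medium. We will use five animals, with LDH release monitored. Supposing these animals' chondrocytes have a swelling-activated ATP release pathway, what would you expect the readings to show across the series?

Hypotonic challenge assumes cells that are adapted to ordinary medium, stay attached and swell without bursting, so I would check whether adult chondrocytes fit. In cartilage they live at roughly 350–450 mOsm, which makes DMEM, at roughly 320–350, somewhat dilute already. That would matter if plating had exhausted the response, but chondrocytes regulate their volume over minutes to hours and will have had time to adjust. Your series then takes them to roughly 300 down to 165 mOsm, a substantial fresh stimulus. Short, dense culture should also preserve their phenotype.

The assay also assumes that released ATP survives until sampling. Chondrocytes have active ectonucleotidases, including ENPP1, so you will measure release minus breakdown. To hide the response, breakdown would have to clear nearly all the extra ATP within ten minutes. Partial loss is much more likely, reducing the signal while preserving the trend.

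Finally, these cells are mechanosensitive, and pipetting will release some ATP. Your thirty-minute rest and volume-matched controls account for that, while the matched standards handle the effect of lower salt on luciferase.

I would expect ATP to rise above the medium-replacement controls as the water fraction increases, with little change at 10% and a clear rise, plausibly severalfold, by 30–50%, perhaps flattening at the top. Absolute levels will vary between pigs. LDH should remain near baseline over most of the range, with any damage likeliest at 50%. A dilution giving a strong response without extra LDH, probably around 30–40%, should suit your inhibitor studies.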